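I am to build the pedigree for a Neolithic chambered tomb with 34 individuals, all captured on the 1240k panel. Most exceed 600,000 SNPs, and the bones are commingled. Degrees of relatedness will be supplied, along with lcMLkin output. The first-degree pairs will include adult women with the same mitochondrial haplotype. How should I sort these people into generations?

For those women, the obvious route rests a whole generation on one genome-wide number, with no biological fact able to contradict it. A summary like that discards the arrangement of the evidence, and if it errs far enough, it simply looks like a good member of another category.

My number would be k0, the fraction of the genome with nothing shared by descent: zero for parent and child, about 0.25 for siblings. lcMLkin can overestimate it enough to put a mother and daughter among the sisters, even above 500,000 SNPs each. Nobody knows why or how often. I would lose a generation and might never meet a contradiction.

So tidy clusters will stay provisional until I have looked along the chromosomes of every first-degree pair. Where both exceed 500,000 SNPs, I'll impute each separately with GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their total length. Parent and child should share nearly everything in long pieces, and siblings about three quarters in more pieces. I'll also plot mismatch rates, starting with 1 Mb windows and widening as needed, to see whether sharing is steady or moves among three levels. If both checks agree, they overrule k0. Otherwise I'll record "first degree, type unresolved".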